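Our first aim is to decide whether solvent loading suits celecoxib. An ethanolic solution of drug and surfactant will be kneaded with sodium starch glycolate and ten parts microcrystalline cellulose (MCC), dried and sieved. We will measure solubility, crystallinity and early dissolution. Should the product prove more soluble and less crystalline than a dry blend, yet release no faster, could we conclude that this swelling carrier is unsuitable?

The design judges one carrier while a second, abundant solid shares the drying step. Whatever dries alongside a deposit can reshape its surroundings, so the release rate belongs to the whole assembly. Here MCC might conceal a benefit of the starch glycolate, and you would reject the wrong ingredient.

That is only a suspicion for celecoxib. Drying with MCC can retard or accelerate release, labs report mixed outcomes, and favourable solubility and crystallinity don't assure speed. Still, postponing MCC can double early release for ezetimibe. Please add a batch loaded onto the starch glycolate alone, dried at 40 °C for a day and sieved to 0.3–0.85 mm, with MCC blended in afterwards. Judge the carrier only after comparing this with both the dry blend and your proposed product, at matching composition and granule size.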